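**Borrowed markers**

A hasty reader of a mouse placental section may take maternal blood spaces for fetal vessels. The genetic label Cdh5-CreERT2, normally used for vessel lining, also lights up some of the trophoblast cells around those spaces, probably because they too express Cdh5.

Early chick retina invites a similar miscount. Neurofilament-M conventionally identifies ganglion cells, but precursors of the other neuronal classes pass through a phase of making it. In both tissues, a label's reputation has travelled further than the evidence for its exclusivity.

**Worked case**

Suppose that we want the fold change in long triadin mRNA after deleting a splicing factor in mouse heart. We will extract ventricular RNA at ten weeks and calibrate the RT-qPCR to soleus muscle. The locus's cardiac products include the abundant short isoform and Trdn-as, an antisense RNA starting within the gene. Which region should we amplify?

Here a small part must identify a whole molecule, so any unrecognised molecule containing that part will be added to the measurement. The far 3′ exons are the conventional label. The counterpart of the trophoblast and the retinal precursors is a non-coding sense RNA, also driven by the Trdn-as promoter, whose unannotated first exon splices onto those exons. By padding the baseline, it should shrink the apparent induction and make the splicing factor seem less important than it is.

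Sequencing the distal product cannot help, since both RNAs yield the same one. The forward primer must instead sit upstream of the internal promoter, in sequence that the extra RNA lacks. Amplify the spliced junction from shared sequence near exon 8 into skeletal-specific exons 9–10, avoiding the cardiac-specific end. Alternatively, put the primers in host exons on either side of the promoter, which also shows that transcription passed through it.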